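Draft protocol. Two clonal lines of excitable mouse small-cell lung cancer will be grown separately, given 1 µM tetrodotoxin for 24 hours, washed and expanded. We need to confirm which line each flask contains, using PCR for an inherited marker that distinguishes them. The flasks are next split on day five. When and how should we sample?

Comments. Days could separate a temporary treatment from its measurement, and early changes can fade or reverse meanwhile. A bacterial pigment's precursor, for instance, can nearly vanish before the culture finishes browning, probably through oxidation. These cancer cells can even grow better after washout, probably because they compensate for being silenced, so testing their need for firing requires continuous block.

To mislead, however, rebound must change the thing measured. It may well occur in these flasks, but it cannot turn one line's inherited marker into the other's. Sample when convenient.

1. Wash and expand as drafted.
2. Keep a pellet at the day-five split.
3. Extract DNA and run the PCR with its usual controls.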